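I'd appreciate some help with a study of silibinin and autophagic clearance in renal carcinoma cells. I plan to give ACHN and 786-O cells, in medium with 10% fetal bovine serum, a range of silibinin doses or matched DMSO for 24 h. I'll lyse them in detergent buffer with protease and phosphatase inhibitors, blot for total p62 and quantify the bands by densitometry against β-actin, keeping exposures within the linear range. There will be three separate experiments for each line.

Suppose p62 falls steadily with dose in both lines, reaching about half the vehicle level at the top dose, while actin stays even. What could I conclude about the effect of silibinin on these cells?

The obvious reading is that silibinin speeds autophagic clearance, since p62 is degraded along with the cargo it delivers, and the fall is dose-dependent in both lines.

However, the amount of p62 reflects synthesis as well as removal. It turns over on a timescale of roughly hours to a day, so a substantial drop in transcription or translation could halve it within 24 h with no change in autophagy. That is plausible here, because p62 expression responds strongly to stress signalling, and a compound that slows growth can also reduce translation. Even actin doesn't exclude this, as actin is long-lived and would barely move. Reduced synthesis could equally be dose-dependent and shared by both lines.

You can therefore conclude that silibinin lowers p62 in these lysates, which is compatible with faster clearance but doesn't establish it. Repeat with and without bafilomycin A1 for the last few hours, blotting for p62 and LC3-II, and measure SQSTM1 mRNA. Greater LC3-II accumulation under bafilomycin with silibinin would support increased flux, and a pulse-chase showing faster, bafilomycin-sensitive p62 loss would settle it.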